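In simulations of fully linked genes with many weakly harmful mutations and frequent selective sweeps, the McDonald–Kreitman method overestimates adaptation when it uses only variants at 15–75% frequency. Sweeping beneficial mutations drag harmful ones to fixation, and this window counts those hitchhikers as adaptive. Infrequent sweeps do the same if background selection (purging of harmful mutations along with linked variation) is weak.

Adaptive substitutions are estimated as kA − kS × R, where R = PA/(PS + 1). Here k counts substitutions, P counts variants whose derived (non-ancestral) frequency falls within the window, and A and S mean amino-acid-changing and synonymous.

When hitchhiking is heavy, include every unfixed variant at or above 15%. This reduces the bias without necessarily removing it, and helps less when beneficial mutations compete. High-frequency variants probably capture the hitchhiking, although beneficial variants among them may also lower the estimate, so that errors cancel.

Keep 15–75% when weakly harmful mutations are few, since it is then less biased. Independently inherited sites escape hitchhiking, though not every bias. When sweeps are infrequent and background selection is strong, both windows tend to underestimate.

To check your data, compute both estimates, bootstrapping whole sequences for intervals. If they agree, the window matters little, though both could be biased. If they differ, the gap cannot tell you which is better, so diagnose the regime:

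1. Split unfixed variants into low (below 15%), medium (15–75%) and high (above 75%) classes, and compute R for each.
2. Count variants present in exactly i sequences, and multiply by i. Average over every i in each class, including zeros, to get WA and WS.
3. Calculate and bootstrap D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants).

These diagnostics track the bias in simulations. Their reliability on real data isn't established, so use them to decide what to try first:

- If D2 is strongly negative and D3 is small or negative, suspect that both estimates are low. Try asymptotic McDonald–Kreitman extrapolation.
- Otherwise, if D1 is clearly above zero, try the wider window.
- If D1 is near zero, D2 negative and D3 large, suspect competing beneficial mutations and try 15–75%.

The bias is known for 500-codon genes in constant-size populations, with known ancestors and neutral synonymous sites. For real, tightly linked sequences, run the check before switching, because widening can worsen an underestimate. Report both estimates. If signals are mixed or your conclusion depends on the window, simulate your system and choose the window that best recovers the true count.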